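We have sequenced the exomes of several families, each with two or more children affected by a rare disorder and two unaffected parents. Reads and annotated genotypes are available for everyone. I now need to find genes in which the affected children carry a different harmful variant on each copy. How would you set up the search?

Most people would begin by requiring one paternal and one maternal call, which silently removes the causal gene whenever a parent's allele goes undetected. Instead, within each family, gather all genes where the affected children have at least two rare heterozygous coding or splice-region variants in common. Use the parents afterward to establish phase and priority. When a shared variant is called in neither parent, look at their reads before discarding it, particularly near repetitive sequence. If one parent's reads match the children's, or coverage is too poor to tell, keep the pair for confirmation.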